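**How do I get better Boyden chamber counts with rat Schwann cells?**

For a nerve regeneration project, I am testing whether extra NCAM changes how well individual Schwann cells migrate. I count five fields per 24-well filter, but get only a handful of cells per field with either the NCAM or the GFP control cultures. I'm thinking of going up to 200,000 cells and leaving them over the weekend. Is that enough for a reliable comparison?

**Best answer**

Get your numbers by counting the entire filter and running more filters. NCAM is an adhesion molecule, and 200,000 cells will carpet the membrane. Over a weekend, the stickier culture may knot together on top and score lower even if its cells travel better alone.

Use roughly 20,000 cells for the real measurement, and put 200,000 in neighboring inserts to see what crowding does. Try stopping both cultures at 4, 8 and 16 hours, keeping under one doubling time. Look at the upper side before you swab, including the NCAM inserts, since the GFP cells can look fine while the others clump. Settle on the first time you can get a usable count with both light seedings still mostly single.

Then work out NCAM ÷ GFP at each density for that time. If the answers match, crowding probably isn't responsible. If they diverge, show both and use the light seeding to judge individual movement. A flip in direction isn't well established across cell types, so the dense inserts are your own check.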